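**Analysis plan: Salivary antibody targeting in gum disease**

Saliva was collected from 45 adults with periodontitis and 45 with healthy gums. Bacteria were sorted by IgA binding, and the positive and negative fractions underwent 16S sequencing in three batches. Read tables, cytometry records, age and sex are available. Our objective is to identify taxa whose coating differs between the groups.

A direct comparison could attribute to gum disease a difference caused by unequal sequencing of paired fractions, which can persist after rarefaction. Because its magnitude and direction are uncertain, we will estimate it here.

**Preparation.** We will record rel_depth = log2(IgA+ reads / IgA− reads) from raw counts and plot it by group and batch. Poor overlap between groups will trigger resequencing or a finding of confounding. We will then rarefy, filter sparse taxa within batches and calculate −(log pos − log neg) / (log pos + log neg) from relative abundances plus a pseudocount.

**Testing.** PERMANOVA on Euclidean distances will assess rel_depth and batch, followed by group, with permutations within batches. Each taxon will be modeled as index ~ group + rel_depth + batch + age + sex under false discovery rate control.

**Reporting.** Findings must withstand bootstrapping, agree in direction across batches and persist without zeros. Since imbalance may reflect true coating, we will compare it with sorted cell counts and IgA+ percentages and publish adjusted and unadjusted estimates together.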